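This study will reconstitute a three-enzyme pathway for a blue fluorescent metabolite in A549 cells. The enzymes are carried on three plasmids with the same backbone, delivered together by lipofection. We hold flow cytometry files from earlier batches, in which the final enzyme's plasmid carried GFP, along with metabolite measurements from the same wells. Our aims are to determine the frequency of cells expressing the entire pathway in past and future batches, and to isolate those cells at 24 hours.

A cell will be classed as complete only when expression from each plasmid is detected. Lipofection supplies thousands of copies per cell, yet only around half of expressing cells may show all three plasmids. GFP alone therefore admits cells that lack an upstream enzyme. Calculation is no substitute, because Poisson models of copy number predict too much co-expression and multiplying individual efficiencies predicts too little.

1. We will give each plasmid its own bright reporter, leaving the metabolite's blue channel free. If channels run short, we will combine two enzymes on one plasmid.
2. We will transfect each plasmid alone to provide compensation controls.
3. We will prepare three fluorescence-minus-one transfections, each omitting one plasmid, and use each to set the omitted reporter's threshold.
4. We will count and collect live singlets above all three thresholds, reporting any-positive and all-positive fractions separately.
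5. We will pilot fixed total DNA against a full dose of each plasmid, comparing all-positive yield, geometric mean intensity and toxicity. Reporters may be about half as bright as in single transfections, and extra DNA is unlikely to restore brightness or co-expression. Culture size will be set from the all-positive fraction.
6. We will reanalyze sorted cells for purity and compare metabolite output among complete, partial and negative populations. Whole-cell plasmid qPCR will not serve as confirmation, since non-expressing cells also carry plasmid.
7. For earlier batches, we will estimate the complete fraction as GFP-positive fraction × c / [c + q(1−c)]. The term c is the all-positive share of any-positive cells, measured in a matching multicolor transfection. The term q is the share of partial expressers showing GFP, bounded by 1/3 and 2/3 if the plasmids behave alike. Results will be presented as derived ranges.

The expectation of one half comes from one cell line and lipid reagent under unoptimized conditions. More efficient delivery may raise it and dim reporters may lower it, so our measured c will take precedence.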